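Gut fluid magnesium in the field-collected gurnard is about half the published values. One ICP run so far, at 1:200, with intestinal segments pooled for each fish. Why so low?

My first suspect is the pooling. Magnesium becomes concentrated as water is absorbed along the intestine, and published values often come from posterior or rectal fluid. A pool dominated by anterior fluid could be much lower with nothing wrong. Check which segment the papers used, and check their units too, because magnesium in mEq/l is exactly twice the figure in mM.

Next comes the state of the fish. Published values are usually from unfed, rested animals, whereas field fish may have food in the gut or have swallowed seawater during capture. Seawater contains only about 53 mM magnesium against 470 mM sodium, so it lowers the first while sharply raising the second. Fish from brackish water can also have less magnesium.

The measurement is the third possibility. At 1:200, a 150 mM sample gives about 18 mg/l, which may exceed your top standard or the linear range of a sensitive magnesium line. Rerun three samples at 1:200 and 1:2000 in 2% nitric acid, with a spiked sample and diluted seawater of known salinity. If the greater dilution gives a higher result, or recovery falls outside about 90 to 110%, rerun the set more dilute with matched standards.

The quickest way to separate these is to look at sodium, which your ICP run may already include, and measure osmolality on leftover fluid. High sodium with osmolality well above plasma points to swallowed seawater. Moderately high sodium with osmolality close to plasma suggests anterior fluid or feeding. If both sodium and magnesium are low despite normal osmolality, suspect the assay or dilution arithmetic.

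Next time, tie off the segments before draining them, spin out the solids, and record fluid volume, gut contents and capture time. Take plasma and site water as well. If the difference remains unexplained, hold a few gurnard for a couple of weeks and sample after three days without food, which gives you a fair comparison with the literature.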